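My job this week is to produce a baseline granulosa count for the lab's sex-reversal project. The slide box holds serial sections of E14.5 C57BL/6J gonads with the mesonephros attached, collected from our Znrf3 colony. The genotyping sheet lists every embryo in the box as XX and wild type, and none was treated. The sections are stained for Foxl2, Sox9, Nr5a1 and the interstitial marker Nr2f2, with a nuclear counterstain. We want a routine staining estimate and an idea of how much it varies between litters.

The colony name makes me pause. In XY Znrf3 mutants, supporting-like cells increase greatly, acquire ovarian expression and appear to spread into the poles. They can be Foxl2-positive and Sox9-negative, so they inflate a granulosa count even once the rete and interstitium are excluded. Those gonads call for Pax8 co-staining, with transcriptomes to confirm the result.

But every embryo in this box is an untreated, wild-type XX. There is no sex reversal and no mutation to drive that expansion. Supporting-like cells should be concentrated in their normal place near the rete, where the usual anatomical exclusion deals with them well enough for a routine estimate. I can use the slides as they are.

1. I'll confirm the stages from the collection records and code the slides so that I don't know the litters while scoring.

2. I'll take evenly spaced sections through each ovary from a random start, far enough apart that no nucleus is counted twice. Fields will cover both poles and the centre.

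3. I'll set thresholds from negative controls and keep the imaging settings constant.

4. I'll outline the gonad using Nr5a1 and morphology, leaving out the mesonephros and rete. Neighbouring sections will help wherever that border is unclear.

5. Within the outline, I'll count somatic nuclei for the denominator, omitting germ cells. Foxl2-positive, Sox9-negative cells outside the Nr2f2-positive interstitium will be scored as granulosa cells, which at this age means pregranulosa cells.

6. I'll sum the counts for each embryo and calculate 100 × granulosa cells / gonadal somatic cells. Recounting a few coded fields will tell me how consistent my scoring is.

7. I'll plot one point per embryo, grouped by litter, and report the mean with the spread within and between litters.

The write-up will state the strain, stage, genotype and scoring rule. This baseline needs no further staining or sequencing.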